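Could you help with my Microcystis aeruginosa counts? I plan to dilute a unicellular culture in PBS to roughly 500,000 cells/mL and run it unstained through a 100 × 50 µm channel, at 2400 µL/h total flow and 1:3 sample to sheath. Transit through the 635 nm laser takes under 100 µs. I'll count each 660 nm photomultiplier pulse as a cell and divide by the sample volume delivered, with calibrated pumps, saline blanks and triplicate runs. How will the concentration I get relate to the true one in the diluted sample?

If your count came out wrong despite good pumps, clean blanks and matching triplicates, the cause would have to be something that makes pulses and cells differ in the same way on every run. The first candidate is two cells crossing the laser together. At 1:3, your sample flow is 600 µL/h, or about 0.167 µL/s, which delivers roughly 83 cells per second. They arrive 12 ms apart on average, against a transit of under 0.1 ms, so coincidence loses less than about 0.8%. A 10% loss would require more than ten times your concentration, or electronics that stay unresponsive for over a millisecond after each pulse.

Cells could also pass without crossing your threshold, which a blank would not reveal. However, 635 nm excites phycocyanin well, and 660 nm captures phycobiliprotein emission, so healthy Microcystis should be bright without staining. Sheath focusing helps keep the cells in the beam. Appreciable losses would show up as a pulse-height distribution cut off by the threshold, and that is unlikely unless the culture is badly bleached or the optics are misaligned.

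Finally, cells could float or settle in the syringe. Single cells a few micrometres across typically move on the order of millimetres per hour or less, so this matters little in a freshly mixed sample run over a few minutes. Colonies would separate faster and count as single events, but your culture is unicellular, and dividing pairs should be a modest fraction.

You should get a concentration close to the true one, around 500,000 cells/mL, with a coincidence undercount below about 1% that needs no correction. Expect about 5,000 pulses per minute, and divide by the 10 µL of sample delivered in that minute, excluding the sheath, as you planned.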